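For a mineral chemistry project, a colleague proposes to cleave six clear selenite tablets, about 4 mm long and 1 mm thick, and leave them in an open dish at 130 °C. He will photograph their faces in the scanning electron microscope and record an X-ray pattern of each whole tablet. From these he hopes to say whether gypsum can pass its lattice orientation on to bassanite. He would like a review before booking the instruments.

Heating whole tablets is the natural choice, but it can mislead in two directions. Millimetre crystals keep their outline and grow aligned surface needles, which suggests order throughout, yet their bassanite is unoriented in bulk diffraction, which suggests no inheritance. Gypsum ground before heating gives grains that diffract locally as single crystals. This is known for one pure natural gypsum, with powder heated at 130 °C, so he should check for it in his selenite as follows.

1. Grind unheated material to micrometre grains, and only then heat it for 1 hour at 130 °C.
2. Sieve below 35 µm, sonicate in absolute ethanol for 20 seconds and deposit on carbon-coated grids.
3. Take electron diffraction from areas about 400 nm across in several grains. Allow at most about 3,400 electrons/Å² at 200 kV, as prolonged exposure creates insoluble anhydrite and calcium oxide.
4. Throw out patterns with calcium oxide rings, and [010] patterns missing the weak h0l spots with odd l.
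5. Take single-crystal bassanite patterns as support for inheritance in small grains alone, since grinding may change the mechanism. An orientation relationship needs the same grain indexed before and after conversion.

Why the preparations differ is unsettled. A likely explanation is that water trapped in a thick crystal dissolves gypsum and precipitates randomly oriented product. Alternatively, shrinkage and cracking may rotate ordered domains, which a broad beam averages into rings. Either the grinding or the smaller probe could thus be what matters, but the procedure is workable in both cases.

If he wants to keep the tablets, he can heat 1 mm pieces alongside narrow flakes tens of micrometres thick from the same crystal, with identical rotation X-ray measurements before and after. Only bassanite reflections count, because residual gypsum imitates inheritance. Parent-aligned spots or arcs from both would justify tablets, and from flakes alone would justify flakes, without revealing the cause. Unless that check favours one of them, he should proceed with ground gypsum and low-dose electron diffraction.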